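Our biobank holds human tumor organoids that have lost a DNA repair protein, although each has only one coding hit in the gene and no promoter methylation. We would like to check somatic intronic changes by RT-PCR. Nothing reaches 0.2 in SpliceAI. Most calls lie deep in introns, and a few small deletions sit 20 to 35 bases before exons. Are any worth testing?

Those deletions 20 to 35 bases before exons lie where branchpoints cluster. SpliceAI can give branchpoint damage a zero, so relaxing its threshold is insufficient. Intersect all calls, using full deletion spans, with pooled experimental and predicted branchpoint maps. Test those affecting a branchpoint or the two bases upstream, starting with complete motif losses, whatever SpliceAI says. Separately, test changes that create an acceptor dinucleotide between the branchpoint and the normal acceptor. Performance in organoids is uncertain, so include a published positive control and look for both exon skipping and intron retention.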